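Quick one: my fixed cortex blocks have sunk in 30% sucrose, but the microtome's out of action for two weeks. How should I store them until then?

I'd freeze them now and keep them at −80 °C, since they're already cryoprotected.

- Blot off surface sucrose, note the orientation, and freeze in powdered dry ice or isopentane at about −40 to −50 °C.
- Wrap in prechilled foil and seal in a labeled, airtight container to prevent drying.
- On cutting day, carry them on dry ice and mount without thawing.

For routine immunostaining, two weeks at 4 °C in fresh buffered 30% sucrose with 0.02 to 0.05% sodium azide is also fine. Wash the sections well before peroxidase steps, because azide inhibits HRP. Freezing is the better choice for RNA work or labile antigens.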